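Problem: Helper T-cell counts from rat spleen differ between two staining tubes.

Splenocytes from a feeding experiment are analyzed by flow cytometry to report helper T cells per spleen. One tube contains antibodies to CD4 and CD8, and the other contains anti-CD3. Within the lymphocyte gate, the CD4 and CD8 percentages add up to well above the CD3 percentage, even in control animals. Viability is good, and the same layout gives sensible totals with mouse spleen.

The usual first move is to tighten the CD4 gate, but brightness cannot resolve this. Unlike their mouse counterparts, most rat marginal zone B cells carry CD4, and nearly half stain about as strongly as helper T cells.

Put CD3, CD4, CD45RA and HIS57 in one tube. Count only CD3-positive, CD4-positive events as helper T cells, and check whether the surplus is CD45RA-positive and HIS57-bright. If you also report B cells, do not gate on CD4-negative events first, since that should keep follicular cells but discard half or more of the marginal zone population.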